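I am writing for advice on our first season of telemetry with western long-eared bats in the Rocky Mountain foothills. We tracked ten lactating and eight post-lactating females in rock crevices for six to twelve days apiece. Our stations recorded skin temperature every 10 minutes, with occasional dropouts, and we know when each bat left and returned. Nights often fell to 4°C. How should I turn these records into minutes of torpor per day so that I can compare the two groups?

Your comparison depends mostly on finding a believable warm temperature for every female. At a site like yours, several cold days can make the mode a torpid value, and skin may remain cool right up to departure. A threshold built on either will miss torpor, especially after lactation. Reserve the pre-emergence approach for records with clear, dependable warming before flight. I suggest this plan.

**Set the thresholds.** Gather every valid, calibrated reading from a bat into one set, without splitting by day, as some days will contain no warmth. Take 3°C off the 80th percentile. A female whose percentile is 36°C gets a threshold of 33°C.

**Inspect them before going further.** Graph each record with both numbers marked, and make sure the percentile passes through plainly warm periods. It will slide into the cold readings unless she was warm for more than about a fifth of them. Distrust any threshold in the twenties and any result that calls a long cold stretch normal. Put the groups' thresholds side by side, too, because lower ones after lactation could mask your effect.

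**Score the days.** Use the interval from her last return until she next emerges, substituting midnight to midnight when she does not go out. Reject days whose dropouts exceed an hour in total. Count every run of at least two subthreshold readings, add the minutes, and record the day's minimum.

**Test your conclusion.** Keep females that fail inspection, but explain that their true durations may be much longer. Redo the comparison without them, with a higher percentile, and with different margins. See whether daily minima point the same way. A female that never reads warm cannot be rescued by any percentile.

These follow-up checks are untested, and the constants were chosen for giving plausible thresholds. Skin and core can be as much as 6°C apart, so greater certainty requires core temperature or metabolism measured alongside.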